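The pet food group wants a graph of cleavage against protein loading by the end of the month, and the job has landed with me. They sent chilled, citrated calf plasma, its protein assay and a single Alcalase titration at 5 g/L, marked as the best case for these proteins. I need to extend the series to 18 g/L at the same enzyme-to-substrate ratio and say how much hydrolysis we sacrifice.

Their best case could be about a third low, since plasma's small solutes suppress measured cleavage even at that dilution. Extending the series would carry the handicap into every point. I will first dialyse cold, using 14 kDa tubing and replacing the distilled water until its conductivity settles around 1 µS/cm. Then I will measure protein afresh and set loadings and enzyme accordingly. I cannot assume every plasma behaves alike, so untreated runs at 5 and 18 g/L will show how much dialysis gains and whether any loading penalty survives it.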